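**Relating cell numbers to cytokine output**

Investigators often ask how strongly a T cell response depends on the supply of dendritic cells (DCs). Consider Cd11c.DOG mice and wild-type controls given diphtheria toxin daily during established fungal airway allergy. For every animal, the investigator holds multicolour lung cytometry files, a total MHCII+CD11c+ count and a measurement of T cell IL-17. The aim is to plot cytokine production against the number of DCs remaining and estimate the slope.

The slope is meaningful only if the horizontal axis reflects the depletion. With repeated CD11c targeting in inflamed lung, a surplus of CD64+ inflammatory DCs can numerically replace all the conventional DCs lost. IL-17 may then decline at a constant total, falsely suggesting independence from DCs. Substituting the CD11b+ count preserves the error, because that gate also contains the expanding cells.

The predictor should therefore be a resolved subset. After excluding macrophages by several markers, enumerate XCR1+ cDC1s, CD26-high Mgl2+ cDC2s and CD26-low CD64+ inflammatory DCs, with boundaries taken from inflamed controls. Establish each subset's depletion as 1 − (mean transgenic count / mean control count). Then plot IL-17 against each absolute count separately, marking genotype. Since complete compensation is documented only under limited conditions, compare subset gains and losses in the data at hand.

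Any resulting slope remains an association. Several DC subsets and alveolar macrophages decline together in these animals, so assigning the effect to one population requires a narrower model, such as Mgl2-DTR or Batf3-deficient mice.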